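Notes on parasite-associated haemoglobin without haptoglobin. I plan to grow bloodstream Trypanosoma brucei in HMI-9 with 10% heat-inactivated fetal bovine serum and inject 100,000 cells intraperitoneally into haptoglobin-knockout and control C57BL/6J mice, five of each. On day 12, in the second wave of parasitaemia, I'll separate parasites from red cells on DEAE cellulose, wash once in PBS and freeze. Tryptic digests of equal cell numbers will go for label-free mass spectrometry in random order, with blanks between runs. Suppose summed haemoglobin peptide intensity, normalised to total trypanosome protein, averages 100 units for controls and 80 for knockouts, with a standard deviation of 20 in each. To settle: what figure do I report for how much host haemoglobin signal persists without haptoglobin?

I first wonder whether bovine haemoglobin from the culture serum could be counted as mouse protein, since the two share some tryptic peptides. To matter, it would have to survive twelve days and at least a thousandfold expansion of the inoculum, in cells that degrade endocytosed protein within hours. That contribution will be negligible.

The purification deserves more thought. DEAE separation was developed to recover live trypanosomes from infected rodent blood, and it relies on blood cells being more negatively charged than the parasites. My material has that property. However, the method was never meant to remove every trace of soluble protein, and free haemoglobin from haemolysis can pass through with the parasites and partly survive one wash. A mouse red cell holds roughly 15 pg of haemoglobin, against roughly 5–10 pg of total protein in a trypanosome, so the contents of one red cell per thousand parasites would amount to a few tenths of a percent of the sample protein. That could easily rival the internalised pool. It would undermine a claim about uptake, but my stated quantity is parasite-associated signal, which includes whatever adheres or co-purifies. To claim uptake, I would need further evidence, such as protease protection or cultured parasites mixed into blood of each genotype and purified cold.

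The arithmetic is then 80 divided by 100. Each mean has a standard error of about 9 units, giving the ratio a standard error of about 11 percentage points and a rough 95% interval of 55–110%. The 20-unit difference is only about 1.6 standard errors, so I have established neither a reduction nor equivalence.

I would report that haemoglobin signal in parasite preparations from knockouts was about 80% of control (95% interval roughly 55–110%, five mice per group). Most of the signal appears to persist without haptoglobin, although this figure does not say how much is inside the parasites.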